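When does weak staining say little about abundance? One case is HIV envelope protein on cells, where a sugar chain can keep antibodies off the receptor-binding site. The protein seems poorly expressed until an antibody against another region is tried.

Another is the lipid carrier ApoE on blots. One antibody gives faint bands when the protein bears sialic acids, which possibly overlie its site, and stronger bands once they are removed. Both readings depend on the state of one small surface.

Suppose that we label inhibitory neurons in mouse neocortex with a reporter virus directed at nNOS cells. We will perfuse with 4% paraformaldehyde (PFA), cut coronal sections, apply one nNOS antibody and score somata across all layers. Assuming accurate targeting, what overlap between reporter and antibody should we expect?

This count also trusts one site on a modified protein, and covering that site would turn positives into negatives. Crosslinks stand in for the sugars. In hippocampus, 4% PFA roughly halves detection relative to brief 1%, probably by masking. In cortex, suspect that bright cells will survive while weak ones disappear, mimicking leak. Antigen retrieval, the counterpart of removing the sugars, may not restore the signal, so test this at fixation.

1. Reduce concentration as well as duration. Immerse fresh blocks in 1% PFA at 4°C, piloting one, two and four hours.
2. Stain 4% tissue in the same batch. Higher overlap at 1% would support the suspicion.
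3. Don't assume pyramidal cells are negative, since hippocampal ones stain after light fixation.
4. Check for process-only staining, and treat somatic overlap as a minimum.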